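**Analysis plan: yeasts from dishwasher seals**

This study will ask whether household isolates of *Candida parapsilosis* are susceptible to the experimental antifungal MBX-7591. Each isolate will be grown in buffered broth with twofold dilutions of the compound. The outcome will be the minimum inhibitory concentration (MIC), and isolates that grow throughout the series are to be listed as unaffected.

No isolate will be listed as unaffected from air incubation alone. In another yeast, *Cryptococcus neoformans*, MBX-7591 inhibits broth growth under 5% CO2 but does little in air. Whether *Candida* shares this behavior is unsettled, but if it does, standard plates would give false negatives. Each suspension will therefore seed two matching plates, one per atmosphere, read against their own controls. We will report both MICs and accept a reproducible decrease of at least fourfold in CO2 as real. With healthy controls and stable pH, isolates negative on both plates will be classed as unaffected.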